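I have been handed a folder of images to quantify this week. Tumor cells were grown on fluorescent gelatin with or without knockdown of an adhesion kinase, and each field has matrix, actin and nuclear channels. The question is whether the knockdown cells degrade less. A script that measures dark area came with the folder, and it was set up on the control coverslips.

Controls cannot tell me whether the coating survived the knockdown cells. If those pull differently, they may rip it, and the script would call bare glass digestion, masking or reversing an inhibition. I'll first examine raw gelatin with actin in every group, blinded. Sharp gaps bordered by bright, crumpled gelatin get outlined, tallied separately and kept out of the background and mask. Then I'll threshold the remainder and divide by its nuclei. These cues aren't validated, so I'll check whether doubtful gaps still form with GM6001. If I can't separate the two, that group is unquantifiable.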